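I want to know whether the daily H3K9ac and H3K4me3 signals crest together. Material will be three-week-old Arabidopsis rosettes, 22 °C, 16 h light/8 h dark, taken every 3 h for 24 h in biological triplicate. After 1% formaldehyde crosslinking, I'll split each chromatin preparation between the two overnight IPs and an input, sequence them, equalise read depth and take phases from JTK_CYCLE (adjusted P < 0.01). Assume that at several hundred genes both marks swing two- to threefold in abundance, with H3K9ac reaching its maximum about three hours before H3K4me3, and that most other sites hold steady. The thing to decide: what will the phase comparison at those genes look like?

Both immunoprecipitations come from the same chromatin, so harvest timing and crosslinking differences are shared and should not displace one mark relative to the other. Equalising read depth is also reasonable, because most sites hold steady and anchor the scale.

One concern is that ChIP signal depends on H3 occupancy as well as modification, and input does not fully correct for this. Occupancy would have to swing two- to threefold to explain these rhythms, which is more than is likely across most such regions. It would also affect both marks on the same nucleosomes together, tending to narrow a lag rather than create one. Here the marks themselves are taken to cycle, so this is a minor influence.

A second concern is resolution, since the lag equals one sampling interval. JTK_CYCLE fits the whole series and typically assigns phases in half-interval steps, here 1.5 hours. Individual genes may be off by a step or two, and noisier ones will miss the strict threshold. However, three hours is 45 degrees of the cycle, and a consistent shift across hundreds of genes should stand well clear of that scatter.

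The comparison should therefore show H3K9ac cresting first, with H3K4me3 following about three hours later. Among genes called rhythmic for both marks, paired phase differences, wrapped around 24 hours, should centre near three hours, mostly between roughly 1.5 and 4.5, with some at zero or six. The phases will be strongly correlated but visibly offset.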